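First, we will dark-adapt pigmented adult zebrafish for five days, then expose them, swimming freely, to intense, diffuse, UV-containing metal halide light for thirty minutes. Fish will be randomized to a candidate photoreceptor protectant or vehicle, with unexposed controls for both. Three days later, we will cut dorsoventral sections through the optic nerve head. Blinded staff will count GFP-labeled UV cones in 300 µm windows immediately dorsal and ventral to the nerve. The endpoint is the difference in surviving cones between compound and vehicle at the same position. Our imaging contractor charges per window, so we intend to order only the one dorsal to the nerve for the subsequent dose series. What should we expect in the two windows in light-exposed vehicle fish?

Will the two windows suffer equally just because the light is diffuse? They share an eye and an exposure, but they view different parts of the tank and are not equivalent tissue. The lens inverts the scene, so overhead light lands ventrally, which might suggest greater ventral loss. However, ventral zebrafish retina is comparatively resistant to light damage, and lesions in freely swimming fish typically concentrate in central and dorsal retina. The optic nerve head also lies somewhat ventral to the center. A window immediately above it should therefore sample the vulnerable region, while one below it extends toward spared tissue.

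Could pigmentation protect the dorsal window too? Melanin screens photoreceptors, but dark adaptation withdraws it from around the outer segments, and redispersal takes tens of minutes. Much of this exposure will arrive before that screen is restored, and it includes wavelengths that UV cones absorb. I doubt that pigment will prevent a useful lesion.

What about natural differences in cone density? Those would distort a direct comparison of dorsal and ventral counts. Here, though, compound and vehicle are compared at the same position, with unexposed fish supplying each baseline, so regional density cancels. Differences in swimming will add scatter, which randomization spreads across the groups.

Might the count at three days reflect replacement rather than survival? Müller glia and their progenitors are proliferating by then, but differentiated new cones mostly appear later, so they should contribute little. That leaves me asking whether dropping the ventral window sacrifices much. A protectant can only save cones that would otherwise die, and a largely spared region offers few to save.

I expect substantial UV cone loss in the dorsal window and much milder loss, possibly almost none, in the ventral window of exposed vehicle fish. I am fairly confident of that direction, though less sure of the magnitude. Go ahead as planned, ordering only the dorsal window for the dose series.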